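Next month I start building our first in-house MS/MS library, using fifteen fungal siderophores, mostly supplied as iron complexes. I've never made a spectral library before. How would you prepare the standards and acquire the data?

I'd record each standard in both its ferric and iron-free forms, since they fragment very differently. The isomers ferrirubin and ferrirhodin, for example, give similar spectra as complexes, but as protonated free ligands the first (trans) readily loses hydroxyornithine (130.074) while the second (cis) mainly sheds acyl groups (112.052). Make roughly 1 mM stocks in water or 50% methanol, freeze aliquots, and dilute to 1 to 10 µM for injection.

To remove iron, treat a small aqueous portion with excess 8-hydroxyquinoline overnight, then extract with chloroform until the aqueous layer is colorless. Confirm by LC-MS. Keep ester-containing fusarinines and coprogens near neutral pH, and use plastic or acid-washed glass to limit iron pickup.

Inject standards individually on your usual C18 method with 0.1% formic acid, with blanks between them. In positive mode, target the protonated, sodiated and any strong doubly charged ions, using an isolation width near 1.3 m/z. The singly charged ferric ion sits 52.911 above the protonated ligand. Acquire separate spectra at about 20, 35, 50 and 70 eV, plus your routine sample setting. Infusion is handy for tuning energies, but LC separates impurities and gives you retention times.

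Average scans across each peak in MZmine and export MSP or MGF files, recording name, formula, adduct, iron state, energy, retention time and instrument.

Take one plentiful standard through the whole process first, including finding it in a spiked extract, so that any mistakes surface before you open the other fourteen.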